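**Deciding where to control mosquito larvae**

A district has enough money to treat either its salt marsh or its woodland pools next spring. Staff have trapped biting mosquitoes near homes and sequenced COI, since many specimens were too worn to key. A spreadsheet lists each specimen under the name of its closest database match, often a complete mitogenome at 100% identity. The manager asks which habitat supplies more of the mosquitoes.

The habitat is inferred from the species, and each species name has been copied from a reference. If a woodland mosquito was deposited under a marsh species' name, every specimen matching it counts towards the wrong habitat. More trapping repeats the error, and neither a stricter cutoff nor a longer reference removes it. Check the records behind the largest counts first.

1. Draw up the district's plausible species and their synonyms. Identify any without COI records, since their absence leaves a false hit unchallenged.
2. Assemble several independent references for each, preferably from keyed vouchers. Fill gaps by sequencing intact, identified adults.
3. Align the trap sequences with precisely the same stretch of every reference, mitogenomes included, and construct a bootstrapped maximum-likelihood tree.
4. Require each reference to cluster with independently identified members of its species. Suspend those that do not until they are verified, allowing that some may be real lineages.
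5. Divide differing sites by compared sites to obtain distances among verified records. Set the assignment limit between the within-species and between-species ranges, and try it on known specimens outside the library.
6. Reassign the catch, checking that each sequence is close to several records of its assigned species.
7. Confirm representatives of each cluster with surviving morphological characters and a second marker. Use a nuclear marker where species hybridise or share mitochondria. Keep unresolved specimens under provisional names.
8. Sum the confirmed specimens by larval habitat and divide by the total catch. Show unresolved specimens and species that use both habitats separately.

Finally, allocate all the uncertain specimens first to the marsh and then to the woodland. If the same habitat leads both times, the remaining identifications cannot change the ranking. If the lead switches, resolve them before committing the budget.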